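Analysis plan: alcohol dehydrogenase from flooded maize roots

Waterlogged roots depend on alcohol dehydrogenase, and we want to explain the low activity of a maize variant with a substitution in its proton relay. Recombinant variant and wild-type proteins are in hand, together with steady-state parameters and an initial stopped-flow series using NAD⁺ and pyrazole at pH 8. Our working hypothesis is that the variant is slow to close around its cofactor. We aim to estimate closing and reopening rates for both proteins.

Measure closure by protein fluorescence with several chemically different traps, and base the estimate on the fastest. A step that comes before trapping must have identical rate constants with all of them. Pyrazole alone cannot test our hypothesis, because its deprotonation and adduct formation follow binding and are first-order. If the substitution slows them, saturation will yield a convincing plateau well below the closing rate.

1. Use pyrazole, trifluoroethanol and caprate, confirming that each binds the maize protein. Trifluoroethanol loses a proton but makes no adduct, and caprate arrives ionized.

2. Excite at 295 nm and verify usable tryptophan quenching at 320–340 nm.

3. Load enzyme in one syringe and NAD⁺ (A) with trap (L) in the other. Begin near 2 µM sites, 0.05–1 mM NAD⁺ and 4–30 mM trifluoroethanol, adjusting for this enzyme's affinities. Vary both ligands and treat wild type identically.

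4. Fit k_obs = k_lim[A][L]/(K_ia·K_L + K_A[L] + K_L[A] + [A][L]). Omit the K_ia term if it is undetermined. Use a hyperbola in A if trap concentration makes no difference.

5. Tabulate variant-to-wild-type ratios of k_lim and k_lim/K_A for every trap. This comparison carries the most weight. A severe drop with just one trap indicts that trap's chemistry, while agreement among traps means the initial assay was sufficient.

6. Follow proton release at 559 nm with 10 µM phenol red in nearly unbuffered sodium sulfate under nitrogen. A slow, trap-specific rate that matches proton release and increases with pH indicates deprotonation of the ternary complex.

7. Fit the fastest trap's progress curves globally by numerically integrating E + A ⇌ EA ⇌ FA ⇌ FAL ⇌ FAX + H⁺, where F is closed enzyme. Omit the last step for caprate. Give each enzyme species a fluorescence factor, and do not substitute k_lim for the closing constant.

8. Check implied dissociation constants against steady-state values, and reject models needing very different closure constants for different traps.

We will report model-dependent estimates. The procedure has a slim evidence base, assumes that traps bind after closure, and cannot exclude partial limitation by the fastest trap.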